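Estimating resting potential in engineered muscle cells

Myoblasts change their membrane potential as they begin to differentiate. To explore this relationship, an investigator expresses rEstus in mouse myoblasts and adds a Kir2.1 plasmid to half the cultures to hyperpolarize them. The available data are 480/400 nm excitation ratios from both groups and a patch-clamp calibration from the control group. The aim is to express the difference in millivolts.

An ASAP-type indicator's calibration depends on how much Kir2.1 shares its membrane. The channel compresses the response and displaces its midpoint toward positive voltages, whether or not ions flow. Excitation ratios are distorted too, so applying the control curve to both groups confuses altered sensing with altered voltage.

The cleanest design uses a weakly interfering channel, such as Kir2.2, with its dose adjusted against electrode measurements of resting potential. Where Kir2.1 is required, each group needs a calibration at its own expression level.

Clamp cells from −120 to +80 mV and fit the ratio to R(V) = Rmax − A/(1 + exp(−(V − Vh)/k)), with amplitude A, midpoint Vh and slope factor k. Use current density at −120 mV to gauge channel expression. Convert experimental ratios using the matching curve, and assign no voltage where that curve is nearly flat. The largely resistant rEstus2s-A79W is another option.

The evidence comes from overexpression in two cell lines, so comparing curves with and without the channel is necessary to establish the effect's size in myoblasts.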